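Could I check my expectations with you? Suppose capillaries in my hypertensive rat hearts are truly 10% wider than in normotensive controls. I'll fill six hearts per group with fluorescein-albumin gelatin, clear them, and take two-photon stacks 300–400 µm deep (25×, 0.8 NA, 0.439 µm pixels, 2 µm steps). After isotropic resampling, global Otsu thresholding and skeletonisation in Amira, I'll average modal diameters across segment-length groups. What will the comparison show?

Rat cardiac capillaries are roughly 5 µm across, so you are looking for about 0.5 µm, or a little over one pixel. That is workable, because each segment's diameter draws on many positions and each heart contributes many segments.

My first question is where Otsu will put the edge. Blur, especially along the optical axis, can fatten vessels, while dimming with depth can thin them, so the absolute diameters could be off by a micrometre or so. To erase or reverse your difference, though, that error would have to differ between groups by about half a micrometre. Both groups get the same bright luminal fill, clearing, optics and depth range, and nothing here suggests such a mismatch.

What would a shared error do? True diameters of 5.0 and 5.5 µm, each overestimated by 1 µm, would read as 6.0 and 6.5 µm, a difference of about 8%. Underestimating both by the same amount would give 12.5%. Proportional shrinkage during clearing would cancel in the ratio. So edge placement changes the percentage a little and leaves the conclusion intact.

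The heart is your unit of replication, and if hearts within a group vary by roughly 5%, six per group gives you a good chance of statistical significance. You should see wider capillaries in the hypertensive hearts, by roughly 10%, or about half a micrometre.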